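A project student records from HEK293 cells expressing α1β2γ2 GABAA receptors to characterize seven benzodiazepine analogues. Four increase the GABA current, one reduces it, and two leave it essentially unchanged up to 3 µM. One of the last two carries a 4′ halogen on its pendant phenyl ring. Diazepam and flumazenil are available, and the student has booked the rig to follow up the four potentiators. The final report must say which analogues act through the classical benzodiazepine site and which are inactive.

**Question 1. Why is following up only the potentiators insufficient?**

An unchanged current could mean no binding, silent binding, or classical-site potentiation cancelled by inhibition elsewhere. The concealed inhibition could remove roughly a third of the response. The 4′-halogenated analogue is the main suspect, but each flat compound needs its own test. Diazepam competition alone cannot decide the matter, because inhibition elsewhere would lower the current and resemble antagonism.

**Question 2. What should the student record and calculate?**

Above all, the student should run full curves, about 1–3000 nM, with and without 3 µM flumazenil for both flat analogues and the inhibitor. The potentiators can be screened with flumazenil near their EC50 and EC80, with full curves if activity persists.

Keep GABA near EC10, pre-apply analogue and flumazenil, and confirm that flumazenil eliminates diazepam potentiation. Use fresh cells when washout is incomplete. For every concentration, calculate:

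A = I(GABA + analogue) / I(GABA)

B = I(GABA + flumazenil + analogue) / I(GABA + flumazenil)

Correct each against time-matched controls, since rundown can imitate inhibition. Collect at least four independent experiments, and accept inhibition only when it depends on concentration and its plateau's confidence interval excludes 1.

**Question 3. What can the paired curves establish?**

If A is flat but B falls, report "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions."

If A rises while B remains at 1, potentiation requires the classical site. If both rise, add more flumazenil, which should suppress the response if the analogue was outcompeting it. Similar falls in both indicate inhibition independent of the site. Two flat curves mean no detectable modulation under these conditions, and diazepam competition can then test for silent binding.

Cancellation remains an inference with little evidence behind it, and the inhibitory site is unknown. As a check, receptors without a functional benzodiazepine site should show the inhibition with no flumazenil added.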